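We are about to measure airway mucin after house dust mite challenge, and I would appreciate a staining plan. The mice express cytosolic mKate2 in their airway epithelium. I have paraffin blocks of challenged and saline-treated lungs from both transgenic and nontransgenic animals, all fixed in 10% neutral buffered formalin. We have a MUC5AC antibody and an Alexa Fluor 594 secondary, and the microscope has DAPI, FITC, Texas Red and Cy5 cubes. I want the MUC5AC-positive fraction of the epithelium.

The most important change is your secondary antibody. Even after formalin, wax and dewaxing, mKate2 can fluoresce on its own. Its excitation and emission peaks, about 588 and 633 nm, lie close to those of Alexa Fluor 594, at 590 and 617 nm. Your Texas Red cube will collect both. If mucin occupied 15% of the epithelium and bright reporter occupied a separate 30%, you would report 45%.

1. Start with a transgenic section that has only been dewaxed, rehydrated and mounted with DAPI. Photograph it through all four cubes.
2. Prepare nontransgenic sections the same way, and keep exposure and display settings constant. Pair challenged with challenged and saline with saline, since inflammation can change autofluorescence. Filled red epithelial cells found only in transgenic lungs indicate mKate2, although they can look like background at first.
3. Order an Alexa Fluor 647 secondary and excite it near 640 nm. Check whether the unstained transgenic section leaks into your Cy5 cube. Alexa Fluor 488 is an alternative if green autofluorescence is low enough.
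4. Verify the MUC5AC pattern in challenged nontransgenic lung, alongside a section with the primary omitted.
5. Use these controls to choose one threshold, requiring almost no positive area from the reporter-only section in the mucin channel. Then divide positive area by epithelial area for each mouse.
6. If any slides already carry Alexa Fluor 594, cut replacements. Tightening the threshold will lose mucin along with similarly bright reporter, and masking expressing cells may remove real mucin too.

You can also map expressing cells on a DAPI-only section and compare them with periodic acid-Schiff staining on the next section.

The fraction of fluorescence that survives has not been established, and the dye conflict is predicted from spectra. Prolonged fixation or heat retrieval might dim the reporter, but regard Texas Red as occupied until your controls show it is clear.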